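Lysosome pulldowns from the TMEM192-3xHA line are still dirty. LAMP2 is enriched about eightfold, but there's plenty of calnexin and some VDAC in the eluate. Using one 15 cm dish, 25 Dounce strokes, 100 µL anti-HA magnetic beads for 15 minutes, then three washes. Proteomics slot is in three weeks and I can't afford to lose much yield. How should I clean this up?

I'd first cut the binding to 3 to 5 minutes and move the beads to a fresh tube at the last wash. Capture is fast, so longer incubations tend to add background, and membranes stuck to the tube otherwise end up in your eluate. Both changes should cost little yield.

Next, look at the homogenate. Over-douncing fragments ER and ruptures lysosomes, so try 10 to 15 strokes, stopping when most cells are broken but nuclei remain intact. Spin at 1,000 g for two minutes, leave the loose layer above the pellet behind, and spin the supernatant again. Work cold in about 1 mL KPBS (136 mM KCl, 10 mM KH2PO4, pH 7.25) with protease inhibitors.

Use prewashed beads and give four or five quick 1 mL washes, resuspending gently with a wide-bore tip. Elute with 0.5 to 1% Triton X-100 for ten minutes on ice, if the facility accepts it, since boiling in SDS releases more bead-bound background.

This week, split pooled cells between your current and revised protocols, and run untagged or TMEM192-Flag cells alongside. Blot equal fractions for LAMP2, mature cathepsin D, calnexin and VDAC, judging by both recovery and the ratio of lysosomal marker to contaminant. Cathepsin D tells you whether the lysosomes stayed intact.

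If the untagged pulldown is equally dirty, the problem is sticking, so preclear with plain beads or try 50 µL of anti-HA beads. If calnexin appears only with the tag, check HA against LAMP2 by immunofluorescence. ER staining means excess bait, and a lower-expressing population is the fix if you have one. Correct localisation suggests organelle contacts or autophagic cargo, which washing won't remove entirely.

Eightfold enrichment is already workable, so settle the protocol by the end of week two. Submit three or four replicates with matched control pulldowns to filter the remaining background, and start expanding cells now so you can pool two dishes if yield dips.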